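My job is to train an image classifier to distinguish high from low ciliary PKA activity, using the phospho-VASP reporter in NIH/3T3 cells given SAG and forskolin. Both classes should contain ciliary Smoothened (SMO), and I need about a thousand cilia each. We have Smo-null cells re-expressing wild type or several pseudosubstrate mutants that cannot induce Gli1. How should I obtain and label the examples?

Any label taken from those genotypes would describe a different measurement from the one the classifier must learn. Two outputs of a protein needn't fail together, and borrowed labels are wrong wherever they part. If I file every Gli1-negative line under "high", I may fill that class with dim cilia and teach the model irrelevant differences.

W622A/R632A/R633A in particular can suppress the reporter without activating transcription, though why is unknown. My best candidate for "high" is A635S, designed as a substrate in place of the pseudosubstrate, which suppresses less but may not reach null levels. Since other labs get mixed results, I'll first stain each line beside null and wild-type cells, with Gli1 measured in parallel. Labels will come from background-corrected phospho-VASP divided by corrected reporter GFP, and Gli1 gets its own column.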